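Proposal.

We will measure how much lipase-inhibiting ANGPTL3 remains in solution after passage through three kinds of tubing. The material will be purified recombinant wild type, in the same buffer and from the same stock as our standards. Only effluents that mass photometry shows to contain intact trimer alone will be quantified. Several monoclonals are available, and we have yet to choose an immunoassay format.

Review. Matrix effects would be the usual objection, but samples and standards share a buffer.

The proposal does assign a whole immunoassay signal to one form of a protein. That exaggerates the amount whenever other forms are present and respond too. It happens in human serum, where most ANGPTL3 appears to be full-length monomer that cannot inhibit endothelial lipase, yet registers in a two-epitope sandwich alongside trimer.

This error needs a second form in the sample, and your acceptance rule excludes one. In these effluents, total ANGPTL3 and trimeric ANGPTL3 are the same quantity. I recommend an ordinary sandwich with two different monoclonals. Read each effluent against your stock's standard curve, and report it as a percentage of the input.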